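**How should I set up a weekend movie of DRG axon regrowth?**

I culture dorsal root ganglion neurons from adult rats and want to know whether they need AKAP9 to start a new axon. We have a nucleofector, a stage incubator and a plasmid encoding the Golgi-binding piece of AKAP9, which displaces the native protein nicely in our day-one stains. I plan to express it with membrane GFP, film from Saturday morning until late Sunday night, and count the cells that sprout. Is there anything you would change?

**Best answer**

Use a fluorescently marked CRISPR knockout for the movie. The fragment reduces viability too much for a recording that long, however good your day-one stains look. A dying neuron grows no axon and so mimics your phenotype, while the survivors may be the cells that express too little to be affected. Knockout has to wait for existing protein to turn over, but delivered before plating it lowers AKAP9 by 48 hours and can block initiation through 64 hours.

1. Nucleofect about one million freshly dissociated cells, roughly one rat's worth, with membrane GFP and a BFP-marked Cas9 construct targeting AKAP9. Use 0.5–1 µg of each plasmid and no more than 2 µg altogether. Change the medium two hours later.
2. Prepare a non-targeting guide control and, ideally, a second independent guide. Neighbours with GFP but no BFP give you another comparison.
3. Fix spare dishes at 48 hours and stain for AKAP9 and GM130. Published evidence of depletion is thin, so check your own guides, and don't assume the protein is gone at 24 hours.
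4. Confirm loss of γ-tubulin recruitment by GM130/γ-tubulin proximity ligation. Fix controls at the same time, because recruitment is transient.
5. Image every 10–20 minutes from 24 to 64 hours, with exposures of about 20–50 ms.
6. Score the first sustained axon blind. For each rat, divide initiating neurons by viable neurons that began without an axon. List deaths and pre-existing axons separately, and verify that survival matches controls.

Expect most controls to sprout, typically starting at 24–30 hours, and few knockout cells to do so.

Keep your fragment for staining at 24 hours or brief EB3 movies near 36 hours, after checking its survival window in your cultures. Those experiments support a role for the Golgi pool, which whole-cell knockout cannot isolate.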